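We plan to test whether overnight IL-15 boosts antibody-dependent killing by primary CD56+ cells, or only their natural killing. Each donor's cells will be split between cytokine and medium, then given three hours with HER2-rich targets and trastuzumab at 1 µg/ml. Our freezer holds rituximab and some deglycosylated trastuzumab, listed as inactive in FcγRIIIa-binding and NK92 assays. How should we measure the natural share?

Most people would worry first about donor variation, but splitting each donor's cells takes care of that.

I would think harder about your zero, because one candidate is an active molecule that has merely been disabled. Such things often keep a little activity, which a large dose or a responsive system can magnify. Mouse fibroblasts immortalised with large T protein supposedly lack the damage regulator p53, yet severe, sustained DNA damage still switches on its target genes, probably because p53 is only restrained.

Your deglycosylated antibody still has its Fc, your dose is high, and primary cells are far more sensitive than NK92. If you chose it, you would count antibody-dependent killing as natural, and might credit IL-15 to the wrong route.

Despite its listing, deglycosylated trastuzumab drives killing by primary CD56+ cells. Its curve lies roughly 200-fold to the right of the parent's, reaching about 40% of the parent's lysis at your dose, before baseline subtraction. The reason is unsettled, and IL-15 may change the size.

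So measure natural killing with effectors and targets alone, separately for each donor and treatment, and subtract that. If you include the deglycosylated material, titrate it as a weakened antibody beside the parent, in tenfold steps from 0.0001 to 1,000 ng/ml, and call it silent only where it matches those antibody-free wells.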